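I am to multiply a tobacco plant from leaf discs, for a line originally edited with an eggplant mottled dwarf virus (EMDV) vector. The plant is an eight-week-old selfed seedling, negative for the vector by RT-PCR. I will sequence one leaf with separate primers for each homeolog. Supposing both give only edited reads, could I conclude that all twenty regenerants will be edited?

One homeolog could mask the other, but separate primers deal with that.

I would be forecasting plants from a tissue average, which misleads when the tissue is a mixture and some cells regenerate better than others. That is the apparent trouble in the original editing procedure. There, tobacco serves as rootstock beneath a healed, inoculated Nicotiana benthamiana scion, giving roughly triple the editing of the reverse graft. Even so, the edited share of regenerants is only about half the leaf figure, seemingly because uninfected cells make shoots more readily.

That bias needs different kinds of cell to choose between. My plant grew from a zygote and has no vector, so its edits are inherited and present throughout. Whichever cell founds a shoot will carry them. I could draw the conclusion, and I will culture discs for twenty plants with only my usual allowance for losses.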